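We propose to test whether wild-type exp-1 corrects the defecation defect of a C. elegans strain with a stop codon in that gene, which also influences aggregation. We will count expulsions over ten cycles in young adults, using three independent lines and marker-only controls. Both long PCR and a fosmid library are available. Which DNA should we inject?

Review: The marker might itself alter behavior, but your marker-only lines would reveal that.

The less obvious issue is that cloning a gene means choosing where it ends. When a phenotype depends on distant sequence, a short clone can fail although the gene is correct. Aggregation at this very locus behaves that way, possibly through remote enhancers, and calls for overlapping fosmids spanning about 70 kb, far beyond its mapped regulatory interval.

You will score only defecation, however, and an 8 kb genomic fragment of exp-1 is sufficient for that. Amplify that established fragment from wild-type DNA, verify its sequence, and inject it with your fluorescent marker. Then count expulsions as proposed.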